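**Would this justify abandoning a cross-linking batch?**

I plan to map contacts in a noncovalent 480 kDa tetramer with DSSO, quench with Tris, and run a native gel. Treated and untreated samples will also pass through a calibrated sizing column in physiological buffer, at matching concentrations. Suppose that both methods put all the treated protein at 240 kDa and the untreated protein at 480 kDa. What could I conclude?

**Best answer**

You could conclude that the treated complex has come apart.

It's fair to ask first whether the handling removed what you were looking for. Macrophages lifted from dishes by prolonged warm digestion stain weakly for the marker CD11b, probably because the enzymes clip it off. Similarly, a native gel can divide a DSSO-treated complex that is intact in the tube, so subcomplex bands alone wouldn't condemn your batch.

For that explanation to hold, though, tetramer must persist in solution. Your sizing column tests exactly this, and the untreated sample shows that tetramer can survive the run.

With no intact peak, you would have nothing to recover. Discard the batch as you normally would, and don't use its links to describe the tetramer.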